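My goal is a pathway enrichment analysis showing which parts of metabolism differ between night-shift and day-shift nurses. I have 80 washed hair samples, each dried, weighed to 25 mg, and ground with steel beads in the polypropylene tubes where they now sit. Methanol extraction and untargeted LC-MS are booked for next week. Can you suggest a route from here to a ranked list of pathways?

Compounds that elute together compete for ionization, so contamination can hide the metabolites on which a pathway ranking depends. Your beads have abraded the polypropylene, and adding methanol to those tubes would extract contaminants whatever the tube quality. Deleting blank peaks later would leave the hidden metabolites missing.

Begin by decanting each dry powder into a new, tared tube, with no beads, scraping or rinsing, and note its weight. Then sonicate it in 1 mL of methanol over ice for an hour. Centrifuge, vacuum-dry a fixed volume of supernatant at room temperature, and take it up in 100 µL of 1:1 acetonitrile and water.

Keep features that reach at least three times their intensity in milled, mock-transferred blanks. Divide by the transferred weight, since 25 mg no longer applies. Screen for polymer series, then annotate, compare shifts, and test enrichment against the metabolites you detected.

The gain from changing tubes is not well quantified. You can gauge yours by also extracting a few blanks directly in milled tubes.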